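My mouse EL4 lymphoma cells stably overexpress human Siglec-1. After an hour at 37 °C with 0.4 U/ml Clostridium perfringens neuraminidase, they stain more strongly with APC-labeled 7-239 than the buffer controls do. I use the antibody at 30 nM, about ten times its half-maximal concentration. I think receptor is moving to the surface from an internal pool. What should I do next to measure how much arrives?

First test whether any arrives. Your rise is expected from cis masking: sialic acids on the untreated cells restrict access for 7-239, and digestion relieves that restriction. Using 30 nM does not exclude this, and it is unknown whether more antibody would overcome it.

1. Repeat the paired treatments, checking for a drop in MAL-II signal.
2. Stain separate aliquots with 7-239 and 7D2, each titrated under both conditions. The decisive sample is 7D2, which blocks ligand too but largely escapes masking and therefore approximates abundance.
3. Remove background from the medians and find each clone's enzyme-to-buffer ratio. Divide the ratio for 7-239 by that for 7D2 to obtain an uncalibrated unmasking index.
4. Check that GM3 liposome binding increases and that blocking Siglec-1 prevents it.

An index repeatedly above one with almost constant 7D2 suggests that the receptor was already on the surface. Should both clones brighten substantially, test your trafficking idea by surface biotinylation and immunoblotting. The evidence for this effect is narrow, so determine its size in your own line.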